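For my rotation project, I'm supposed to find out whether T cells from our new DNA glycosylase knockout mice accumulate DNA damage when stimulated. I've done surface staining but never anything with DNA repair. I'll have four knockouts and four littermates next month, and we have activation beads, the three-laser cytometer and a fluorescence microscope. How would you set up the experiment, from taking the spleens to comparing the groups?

I'd measure γH2AX, a marker of DNA damage signalling, by flow, and check base damage separately. Compare genotypes within each cell cycle phase, because replication makes even healthy activated T cells strongly positive. Practise on a spare wild-type spleen first.

1. Process sex-matched knockouts and littermates together. Mash spleens through 70 µm strainers and isolate T cells by negative selection.

2. Plate 1 million cells per mL with beads at 1:1 in complete RPMI containing 50 µM 2-mercaptoethanol and 30 U/mL IL-2.

3. Sample at 0, 24, 48 and 72 hours. Include a positive control given 10 µM etoposide for two hours.

4. Remove the beads, stain with fixable viability dye, CD4 and CD8, then fix and permeabilise with a Foxp3 kit.

5. Stain for γH2AX and cleaved caspase-3 (for apoptosis), and add DAPI for DNA content. Include a control without γH2AX antibody, and acquire slowly with DAPI on a linear scale.

6. Compare median γH2AX in live, caspase-negative singlets within G1, S and G2/M. Treat each mouse as one replicate, choose 48 hours as your main comparison, and use Welch's t-test.

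Confirm by counting 53BP1 foci, blinded, in about 100 nuclei per mouse.

Glycosylase knockouts can accumulate damaged bases without making breaks, so normal or even lower γH2AX wouldn't exclude damage. Losing Apex1, the next enzyme in the pathway, can lower it in dividing T cells while lesions build up, though this varies between labs and may not apply to your knockout. To check, save unfixed cells at 48 hours for an alkaline comet assay with and without an enzyme that recognises your lesion, such as Fpg for oxidised purines.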